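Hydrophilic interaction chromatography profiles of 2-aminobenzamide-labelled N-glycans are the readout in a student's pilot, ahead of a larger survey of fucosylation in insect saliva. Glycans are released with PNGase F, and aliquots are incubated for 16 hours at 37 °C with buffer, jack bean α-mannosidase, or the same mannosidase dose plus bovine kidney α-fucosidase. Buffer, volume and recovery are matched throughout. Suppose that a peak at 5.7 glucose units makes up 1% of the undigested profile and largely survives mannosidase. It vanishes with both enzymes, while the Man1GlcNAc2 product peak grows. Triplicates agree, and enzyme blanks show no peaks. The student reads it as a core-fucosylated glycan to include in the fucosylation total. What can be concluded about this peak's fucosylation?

Your matched recoveries and agreeing triplicates make it unlikely that the disappearance is noise, even for a 1% peak, and the blanks exclude peaks contributed by the enzymes. PNGase F does not release glycans with core α1,3-fucose, so any core fucose here should be α1,6-linked, which bovine kidney fucosidase can remove.

The difficulty is the peak's survival in mannosidase alone. Core fucose sits on the innermost GlcNAc and does not normally protect the outer mannoses. A core-fucosylated Man4GlcNAc2, which could plausibly elute near 5.7 glucose units, should therefore have been trimmed to fucosylated Man1GlcNAc2, near 3 units. Your peak largely stayed put, suggesting that something caps its arms and that the fucosidase preparation removes the cap.

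That cap could be an outer fucose. However, a tissue-derived fucosidase can also contain other glycosidases, and 16 hours gives a trace activity time to consume a minor substrate. Contaminating hexosaminidase, for example, could uncap a GlcNAc-terminated glycan, which mannosidase would then reduce to Man1GlcNAc2 without any fucose being involved. This would repeat in every triplicate and leave the blanks clean, because they contain no labelled substrate. Growth of the Man1GlcNAc2 peak cannot distinguish these routes, especially as any other core-fucosylated glycans trimmed by mannosidase would feed the same product.

You can conclude that the peak is sensitive to something in the fucosidase preparation when mannosidase is present. Its fucosylation is unproven, and core fucose alone explains the pattern poorly. Leave it unassigned and out of the fucosylation total unless tandem mass spectrometry of the collected peak shows a fucose residue, and call it core-fucosylated only if the fragments place that residue on the labelled GlcNAc.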